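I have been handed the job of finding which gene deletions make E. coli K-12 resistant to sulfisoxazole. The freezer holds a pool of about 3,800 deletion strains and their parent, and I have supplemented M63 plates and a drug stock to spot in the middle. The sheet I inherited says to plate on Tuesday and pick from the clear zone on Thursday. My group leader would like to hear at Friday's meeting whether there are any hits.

Most people would follow the sheet, see a finished lawn on Thursday, and take an empty zone to mean no hits. I could easily do the same, but sulfisoxazole is a sulfonamide. Resistant mutants may still be partly inhibited inside the zone and need about a week to show, even if they grow normally without drug. Two days suits most other classes. Here it could give me a convincing false negative on every replicate, so the calendar is the main thing I need to change.

First, I will spread ten million cells per 10 cm plate and spot the drug. Cells per strain under selection equal (cells plated / strains) × (selective band area / plate area). For a band of about 200 mm², I get (10,000,000 / 3,800) × (200 / 7,850), or nearly 70, which is ample.

Second, I will make parent-only plates and keep them beside the others at 37 °C throughout, protected from drying. I need to see how many colonies come from spontaneous mutation or fading inhibition.

Third, I will photograph on Thursday but score the following Tuesday. If the zones are bare on Friday, I will tell the meeting that the result is inconclusive. Seven days is only a working endpoint and nobody has given me a minimum, so I will also track when the library's excess over the parent levels off.

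Fourth, I will sequence up to about 48 colonies per plate and call only genes found in at least two separate colonies.

Fifth, I will mix each candidate 1:500 with the parent, repeat the assay, and test four colonies from the zone. Three or four matches will be strong confirmation. This needs another full week.

If nothing appears by day seven, I will write "no resistance detected under these conditions". I could still be missing tiny effects, essential genes or deletions that disrupt neighbouring genes.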